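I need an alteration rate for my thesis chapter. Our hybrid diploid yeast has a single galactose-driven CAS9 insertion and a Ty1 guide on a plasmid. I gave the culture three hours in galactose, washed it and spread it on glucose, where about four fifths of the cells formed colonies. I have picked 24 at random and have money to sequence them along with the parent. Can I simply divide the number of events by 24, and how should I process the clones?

Yes, that calculation suits your experiment. It breaks down when cells spend days under induction. The rare survivors have then mostly lost CAS9, probably through the cutting itself, so their alterations arose over an unknown period. You ended induction after three hours and most cells lived, so your exposure is defined and there was no comparable selection for losing the gene.

1. Remove the guide plasmid from each clone before growing it for DNA, and confirm that its marker is gone. Leaky Cas9 expression on glucose can otherwise add changes after the pulse.
2. Sequence the parent and a few clones first, to check that you can call copy number and distinguish the two homologs. Then sequence the rest, excluding any variants already in the parent.
3. List structural rearrangements and loss of heterozygosity for each clone, and record aneuploidy separately. Count a terminal deletion paired with a terminal duplication as one candidate rearrangement, since one translocation can produce both.
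4. Confirm candidates with long reads or chromosome gels. These can also reveal balanced events that read depth misses.
5. Inspect the breakpoints. Nearly all those of deletions and duplications should fall in the targeted repeats. Most boundaries of loss of heterozygosity will lie elsewhere, which alone does not indicate off-target cutting.
6. Divide the total events by 24, keeping clones with no events in the denominator. Do the same for each event class.

Report the result as events per cell per division, and state your assumption that they arose in one division. This is approximate, because Cas9 may persist after the wash. Something near three events per clone, excluding aneuploidy, would be unsurprising, but that expectation rests on little evidence, and your own count is the better estimate for your strain.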